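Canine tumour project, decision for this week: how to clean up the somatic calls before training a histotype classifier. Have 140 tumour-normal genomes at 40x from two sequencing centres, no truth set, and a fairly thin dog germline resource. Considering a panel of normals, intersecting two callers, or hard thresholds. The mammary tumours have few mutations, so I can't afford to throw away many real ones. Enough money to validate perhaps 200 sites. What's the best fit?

I'd use a panel of normals with one good caller and light filtering. It removes recurrent artefacts and helps cover your thin germline resource at little cost in real mutations. Strict intersection and hard thresholds both lose the low allele fraction calls you need.

1. Build the panel from all 140 normals, including sites seen in at least two dogs. Pooling both centres gives everyone the same filter. Check the normals for tumour contamination first, and review any known hotspots it removes, such as PIK3CA H1047R.
2. Run Mutect2 with matched normals and the panel, then FilterMutectCalls with orientation bias and contamination estimates. Supplement your germline resource with Dog10K allele frequencies, on a matching assembly, and your own normals.
3. Keep extra thresholds gentle, around three supporting tumour reads and 10x in the normal. Run Strelka2 as well, but just record agreement for now.
4. Spend the validation on roughly 50 calls shared by both callers, 70 from Mutect2 only, 40 from Strelka2 only and 40 removed by the panel or thresholds. Sample randomly within groups, covering both centres and favouring mammary tumours. Use amplicon sequencing at 1,000x or more on tumour and normal, since Sanger misses variants below about 15% to 20%. Weight the results by group size when estimating overall precision.
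5. Compare burden and spectra between centres within each histotype, then train on one centre and test on the other where histotypes overlap. If histotype tracks centre or breed, leftover artefacts or germline variants can inflate accuracy.

Intersection becomes the better choice if single-caller sites mostly fail validation, and even then I'd require it only in the range that fails, probably low allele fractions. If Strelka2-only sites validate well, add them after panel filtering. Save harder thresholds for a specific problem, such as FFPE damage at one centre.

Flag rejected calls rather than deleting them, so you can start training now and revise the filters when validation comes back.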